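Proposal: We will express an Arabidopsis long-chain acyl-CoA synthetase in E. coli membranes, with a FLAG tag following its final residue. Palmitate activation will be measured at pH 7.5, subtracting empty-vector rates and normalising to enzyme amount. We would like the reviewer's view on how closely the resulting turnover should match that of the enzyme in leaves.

Review: The host's own synthetase is the obvious worry, but the empty-vector subtraction covers it. My concern is that one modified molecule represents the natural one. Extra material beside a working surface can block contacts while the molecule remains plentiful. In live RNA imaging, a dye on the protein-binding end of a guide RNA can abolish labelling, probably by upsetting folding or recognition, although the opposite end accepts it.

Here FLAG adjoins a small domain that must close to complete the catalytic site. I would expect respectable curves, but possibly a turnover well below the native value. Human ACSL6, a relative, can be roughly ten times less active with a short C-terminal tag than with an N-terminal one, probably because closure is impeded. Reports are mixed, and that figure is no forecast for plants.

Please move the tag to the N-terminus and leave the C-terminus native. Express that construct, the proposed one and an untagged control separately, quantify them with one antibody against the synthetase itself, and fit Vmax and Km. Wherever they disagree, use the untagged values.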